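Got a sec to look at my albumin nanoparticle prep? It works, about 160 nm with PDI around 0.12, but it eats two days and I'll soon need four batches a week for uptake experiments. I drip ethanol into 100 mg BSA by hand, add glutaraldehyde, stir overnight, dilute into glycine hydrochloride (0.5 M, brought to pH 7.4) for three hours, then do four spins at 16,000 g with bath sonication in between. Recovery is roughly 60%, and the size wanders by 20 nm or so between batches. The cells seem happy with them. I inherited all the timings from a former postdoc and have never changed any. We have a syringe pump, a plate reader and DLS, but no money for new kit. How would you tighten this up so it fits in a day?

Your prep is sound, and the overnight stir and long quench are the places to save time. I would try four hours of cross-linking, 30 minutes in glycine and three spins, which should fit into about eight hours.

Validate that once by splitting a batch and quenching portions at two, four and six hours and overnight. After washing, compare DLS size and count rate immediately and after 24 hours in medium at 37 °C, with a medium-only blank. Take the shortest time that matches overnight, since under-cross-linked particles swell or dissolve. Compare viability and uptake too before switching. If only overnight holds up, start late in the afternoon and finish the next morning.

Your neutralized glycine hydrochloride also carries about 0.5 M salt, which may slow a short quench, though that is uncertain for glycine. If viability drops, compare it with 0.1 M free glycine at pH 7.4, with and without 0.5 M NaCl, by assaying leftover aldehyde at 30 minutes.

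Hand addition probably causes most of the size drift, so pump the ethanol at 1 mL/min and fix the starting pH, vial, stir speed and temperature.

A recovery of 60% is respectable. To improve it, respin a supernatant, and if you get a pellet, lengthen the spins. Keep the fourth wash if viability drops without it. Use Bradford for supernatant protein, as glycine interferes with BCA.

The biggest saving may be making all four batches in parallel and pooling them, unless they are meant as independent replicates. They should keep for a week at 4 °C if handled aseptically, with a DLS check before use.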